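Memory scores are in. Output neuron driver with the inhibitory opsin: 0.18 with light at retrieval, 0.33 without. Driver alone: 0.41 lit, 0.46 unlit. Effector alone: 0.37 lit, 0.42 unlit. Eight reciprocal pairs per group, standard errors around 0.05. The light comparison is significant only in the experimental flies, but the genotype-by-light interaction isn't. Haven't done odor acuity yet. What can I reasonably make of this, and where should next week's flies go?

The result suggests that these neurons contribute to retrieval, but it doesn't yet establish it. Light lowers the score by 0.15 in experimental flies and 0.05 in both controls, so the specific effect is about 0.10, with a 95% interval of roughly -0.07 to 0.27. The interaction is the test that matters, and yours is compatible with either no effect or a substantial one.

The experimental flies also score lowish unlit. That could be noise, stray light activating the opsin, or a cost of expression. Some opsins with trafficking and ER-export signals can impair unlit behavior when strongly expressed, leaving less for light to suppress.

I'd spend next week's flies in this order:

- Test avoidance of both odors in naive flies, lit and unlit, in all three genotypes. Use the memory assay's concentrations and light, since impaired smell or movement would change the interpretation.
- Start an independent replication, balancing all six groups across days and planning one contrast: the experimental light effect against the average control effect. Fix the sample size beforehand. Detecting 0.10 with 80% power takes nearly 50 pairs per group, whereas 0.20 takes about 12.
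- With spare flies, compare unlit experimentals with and without retinal. Better scores without it suggest unintended opsin activity.

Given those numbers, try enlarging the effect before replicating, by shielding flies during rearing and training and checking retinal feeding and light intensity in both arms. If unlit scores stay below both controls despite shielding, try a line with fewer UAS repeats and confirm that it still silences.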